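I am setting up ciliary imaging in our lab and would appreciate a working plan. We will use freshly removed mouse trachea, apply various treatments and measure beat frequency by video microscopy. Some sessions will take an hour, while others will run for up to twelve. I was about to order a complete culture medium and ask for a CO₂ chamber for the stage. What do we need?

You can manage with three ingredients and no gas chamber. Make 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, use it for dissection and imaging, and keep the tissue at 37–37.5 °C.

Potassium preserves normal function for the first couple of hours, and glucose prevents the slowing that follows. Calcium and buffer are needed only when your experiment relies on extracellular calcium or controlled pH, and beating persists without added magnesium. Do not substitute plain saline, in which cilia stop within hours.

Plan for a moving baseline. Frequency ends a twelve-hour session roughly a third higher than it began, for unknown reasons. Buying complete medium will not remove that rise. Judge each treatment against an untreated piece of the same trachea held equally long.

The recipe has had little testing, and only for frequency. Rehearse your longest session with some pieces in L-15 plus 10% fetal bovine serum for comparison. Measure the drift, check pH and viability, and confirm that the cilia still carry 1 µm beads along.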